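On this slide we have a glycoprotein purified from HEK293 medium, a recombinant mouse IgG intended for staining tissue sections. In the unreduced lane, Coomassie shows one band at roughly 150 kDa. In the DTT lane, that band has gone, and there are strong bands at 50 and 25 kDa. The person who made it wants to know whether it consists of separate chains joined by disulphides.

It does. Faster migration deserves suspicion when a modest shift is your only evidence that a precursor was cut. Soluble, truncated α2δ-1, for instance, can drop about 20 kDa on reduction while remaining mostly one chain.

Here we have an IgG, whose heavy and light chains are translated separately, so there is no cleavage to infer. Both products are visible, and two of each account for the original band. Read the gel in the ordinary way, report disulphide-linked heavy and light chains, and go on to test the staining.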